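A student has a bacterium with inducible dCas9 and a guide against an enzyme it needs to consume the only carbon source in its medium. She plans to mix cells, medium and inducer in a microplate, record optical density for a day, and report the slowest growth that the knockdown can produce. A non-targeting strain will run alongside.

**How does such a growth curve arise?**

It sums the growth of cells that differ in knockdown despite being genetically identical. With inducer present throughout lag, the least repressed cells may come to dominate, making the defect look mild. This mechanism has not been proven.

**What should she change?**

She should start the culture uninduced and add inducer as soon as ln(OD) rises in a straight line. This can nearly halve the minimum growth rate relative to her plan. The blank-corrected OD must still be below one eighth of the plateau, leaving over three doublings to dilute enzyme already made. Very stable enzymes need more.

**How will she know whether it helped?**

Support for this timing is limited to a single target, so she should run both schedules. For each, she takes the smallest post-induction slope of ln(blank-corrected OD) over short sliding windows, excluding lag. Checking against the induced non-targeting strain at similar density rules out substrate exhaustion. Final OD is a poor guide because repressed cultures can catch up.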